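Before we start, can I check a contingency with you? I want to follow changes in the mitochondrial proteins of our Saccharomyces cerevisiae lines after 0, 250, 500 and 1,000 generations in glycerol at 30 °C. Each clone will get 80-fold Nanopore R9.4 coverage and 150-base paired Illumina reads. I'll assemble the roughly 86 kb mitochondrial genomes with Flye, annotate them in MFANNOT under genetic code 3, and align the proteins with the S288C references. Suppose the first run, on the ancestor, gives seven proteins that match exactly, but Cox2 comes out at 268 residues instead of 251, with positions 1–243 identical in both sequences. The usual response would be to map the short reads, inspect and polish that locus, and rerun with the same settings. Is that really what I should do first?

A protein that matches for 243 residues and then runs long points us to something local near the end of the gene. Before blaming the sequence, we should ask whether annotation could do this, since polishing would then change nothing. A wrong genetic code is unlikely because code 3 is correct for yeast mitochondria, and misreading TGA or CTN would disturb the other proteins and the earlier part of Cox2. A wrong start would alter the amino terminus, which matches. A spurious extra exon is conceivable, but COX2 has no introns in this species and nothing here suggests one was called.

Could the ancestor really differ from S288C? Simple loss of the stop codon would preserve all 251 residues before the extension. Divergence after 243 instead suggests a frameshift that bypasses the normal stop and ends at a later one. That could be a real indel, and growth on glycerol would not exclude it, since we cannot assume an altered tail abolishes function.

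However, we have an assembly built from R9.4 reads without short read correction, in a genome rich in A and T runs. Miscounting such runs is a characteristic error of that chemistry, and because it is systematic, 80-fold coverage need not remove it. Seven exact proteins are quite compatible with occasional errors of this kind.

Would the Illumina reads be able to decide? They can cover the extremely AT-rich intergenic regions poorly, but here 150-base pairs can anchor in unique COX2 coding sequence. They should either contradict the assembled indel or support it, so the same inspection also tests for a real variant.

So yes, we map the short reads, inspect and polish that locus, and rerun with the same settings. I am confident that is the right first step, and think it very likely that Cox2 will return to 251 residues.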